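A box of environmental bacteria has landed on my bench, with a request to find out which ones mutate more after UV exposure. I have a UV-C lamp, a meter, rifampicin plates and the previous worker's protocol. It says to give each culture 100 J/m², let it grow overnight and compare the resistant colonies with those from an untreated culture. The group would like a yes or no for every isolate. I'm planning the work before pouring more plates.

What would a "no" mean under this protocol? The isolate might be unresponsive, or I might have killed nearly all the cells that would have become mutants. By morning, both tubes would be cloudy. Pseudomonads that barely respond at this dose can show increases from severalfold to dozens of times with far less UV. Even having multiple Pol V operons doesn't guarantee tolerance, so I couldn't read a blank as a missing polymerase.

Extra replicates would only make me more confident in the same biased answer, and a hardy positive control would pass regardless. My plates are best spent on lower doses.

I'll start independent cultures of every isolate, including the sensitive ones, and at mid-exponential phase share each among 0, 2, 5, 10, 20 and 100 J/m². To keep shielding equal, I'll hold medium, density and depth steady. Strains with and without Pol V will get the same treatment, which lets me see how much induction can happen in its absence.

Right after exposure, I'll dilute and plate from the actual suspensions for survival. The rest will recover overnight in the dark before I count resistant and total viable cells. Their ratio is my mutant frequency, and the irradiated median over the unirradiated median is my induction at each dose. I'll test by ranks and correct for the multiple comparisons.

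The evidence behind this range is narrow, and killing is a likely explanation that hasn't been proved. I'll therefore watch the curves. If 2 J/m² comes out on top or still wipes out most cells, I'll step down further. If everything survives, I'll check the lamp and shielding, then consider larger doses.

The group will get dose and survival beside every induction value. I'll write "not detected" only after testing low doses that the isolate survives well. Any negative from the high dose alone stays inconclusive, and crediting a particular polymerase will have to wait for genetic tests.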